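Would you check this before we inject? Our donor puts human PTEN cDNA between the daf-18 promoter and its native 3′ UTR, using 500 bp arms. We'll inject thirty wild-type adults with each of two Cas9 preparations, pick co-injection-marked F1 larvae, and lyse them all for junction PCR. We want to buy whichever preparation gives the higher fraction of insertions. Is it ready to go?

The donor asks native regulatory DNA to run a foreign reading frame, and such genes can be correctly installed without doing their job. This particular allele makes mRNA but behaves like a deletion, perhaps for lack of protein. Behavioral rescue comes with a different design, containing GFP::T2A, the unc-54 3′ UTR and a retained selection cassette.

To mislead you, though, that failure has to reach your readout, and yours is the presence of a DNA junction. An insertion amplifies equally well whether or not it supplies PTEN activity. Both preparations get the same donor, and the larvae are all lysed, so none goes on to a rescue assay. The allele may well be functionally null without changing which Cas9 wins. Inject with the donor you have and compare the insertion fractions.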